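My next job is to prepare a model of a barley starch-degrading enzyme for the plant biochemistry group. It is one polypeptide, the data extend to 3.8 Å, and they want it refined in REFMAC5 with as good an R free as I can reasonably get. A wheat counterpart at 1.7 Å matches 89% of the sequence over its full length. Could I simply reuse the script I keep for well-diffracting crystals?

The 3.8 Å limit is what stands out. For a lone chain at that resolution in REFMAC5, riding hydrogens usually add around half a percentage point to R free, parameter-free though they are. So my script needs MAKE HYDROGEN NO. Any hand-set weight should go too, since those usually trail automatic weighting slightly. Homologue restraints and jelly-body most often work best one after the other. I'll restrain to the wheat enzyme through ProSMART for 40 cycles, then release those restraints for a separate 20-cycle jelly-body job.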